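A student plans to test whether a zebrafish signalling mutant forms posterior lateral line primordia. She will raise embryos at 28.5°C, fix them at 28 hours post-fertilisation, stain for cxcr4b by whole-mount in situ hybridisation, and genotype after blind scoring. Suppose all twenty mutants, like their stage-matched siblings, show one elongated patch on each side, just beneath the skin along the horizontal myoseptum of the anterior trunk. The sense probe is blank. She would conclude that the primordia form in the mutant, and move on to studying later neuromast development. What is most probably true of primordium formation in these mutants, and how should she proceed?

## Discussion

The posterior lateral line primordium arises behind the ear and begins migrating at about 20 hours. By 28 hours at 28.5°C, it should lie over the anterior trunk, following the horizontal myoseptum and expressing cxcr4b. The described patches fit, so the issue is whether anything else could imitate them.

Probe and detection reagents can stick to tissue or become trapped in cavities, but this would hardly produce one elongated, superficial patch on each side while leaving the sense control blank. Other cells express cxcr4b, including germ cells and some neurons and blood cells, but they do not share this combination of shape and position. Fixation and permeabilisation can damage superficial tissue, although that would remove a primordium rather than create one.

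The mutation could itself alter cxcr4b expression, since Wnt and Fgf signalling pattern the primordium. That would complicate an absent signal or a measurement of size, but it does little to undermine a correctly placed positive one. Maternal gene product might support early development, which limits any claim that the gene is dispensable without changing the observation that these mutants form the structure. Stage matching, blind scoring and agreement among twenty mutants leave little room for bias or a frequent failure of formation.

The primordia almost certainly form in these mutants, and she should move on to neuromast development as planned.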